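A reagent cannot act on what it cannot reach, so a shielded target appears scarce or unresponsive.

Consider antibiotics tested on bacteria inside tubing implanted under a mouse's skin. No fluid passes through, and host cells clog the bore, probably keeping the drug out. Bacteria survive, and an effective drug may be dismissed unless the tubing is opened beforehand.

Similarly, a chemical directed at a transporter's cytoplasmic side must first cross the cell membrane. Even a large excess may inhibit binding only partly, whereas sufficient detergent permits full inhibition. In neither case does a generous dose guarantee contact.

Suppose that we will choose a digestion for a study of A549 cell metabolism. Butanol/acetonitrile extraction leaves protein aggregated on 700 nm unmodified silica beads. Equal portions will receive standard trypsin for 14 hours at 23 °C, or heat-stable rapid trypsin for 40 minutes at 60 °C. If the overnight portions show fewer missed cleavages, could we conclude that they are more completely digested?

The enzyme faces a condensed target, and the proposed score counts only what comes out. Wherever entry is restricted, the reachable fraction can react thoroughly while the remainder is untouched. Trypsin is our drug or modifying chemical, and the aggregate is probably our clogged bore or membrane, although that explanation is untested. We would risk selecting the digest that loses a fifth or more of the identifications.

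The conclusion therefore fails. Overnight digestion can give both the fewest missed cleavages and the fewest proteins, while the rapid protocol identifies about 25–30% more. That advantage belongs to its enzyme, dose, buffer and temperature together, so simply heating ordinary trypsin is no substitute. Suspend beads carrying 100 µg of protein in 100 µL of rapid buffer with 5 mM TCEP and 20 mM chloroacetamide. Add 10 µg of rapid trypsin and shake at 60 °C for 40 minutes. Rank the methods by identifications, coverage and reproducibility across four replicates.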